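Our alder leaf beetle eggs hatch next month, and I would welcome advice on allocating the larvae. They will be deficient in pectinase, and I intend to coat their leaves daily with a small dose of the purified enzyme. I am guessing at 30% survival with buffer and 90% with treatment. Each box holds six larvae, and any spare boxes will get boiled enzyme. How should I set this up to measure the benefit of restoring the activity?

Make boiled enzyme a full group, add an equal mass of albumin as another, and plan for both to rescue partly. Your larvae can reach little of the leaf's protein, so even a thin edible coating may save some. Comparing treatment only with buffer would count that as catalysis.

Start by placing both controls at 60%. Pilot them if you can, since this effect is known from just one species. For two survival proportions, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², which provides 80% power at two-sided α = 0.05. Separating 30% from 60% takes 40 larvae per group. Six per box multiplies that by 1 + 5ρ, so a within-box correlation of 0.1 means ten boxes each. Recalculate for controls at 45% and 75%, and budget for the smallest gap you care about.

Keep the wetting agent identical, and include galacturonic acid to see whether the product feeds them. Establish that activity persists in coating and gut but disappears on boiling. In a Cox model allowing for boxes, read catalysis from active versus boiled, and the protein benefit from albumin versus buffer.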